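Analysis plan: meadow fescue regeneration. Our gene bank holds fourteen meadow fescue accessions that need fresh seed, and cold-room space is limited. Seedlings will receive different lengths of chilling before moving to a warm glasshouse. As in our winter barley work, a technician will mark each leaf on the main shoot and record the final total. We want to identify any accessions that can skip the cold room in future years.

The usual analysis takes an unchanged leaf total to mean that cold is unnecessary, but that inference can fail in forage grasses. In timothy, totals often stay flat even when chilling hastens heading or is essential for it. That evidence is limited and may not transfer to fescue, so we will validate leaf counts against heading.

1. Chill vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 or 15 weeks, staggered to finish together. Include accessions of known behaviour.
2. Grow them at 15–20 °C, initially using 16 h days. Record heading dates and non-heading plants for about 100 days.
3. Score tillers as vegetative, elongating without a floral apex, or generative. Calculate generative percentages separately for main and side tillers.
4. Label accessions cold-requiring if only chilled plants head, facultative if chilling advances or increases heading, and unresponsive if unchilled plants head equally well. If nothing heads, retest with longer days.

Every label will specify daylength, since northern timothy can need cold at 16 h but not at 20 h. Only repeated, full heading without chilling will justify skipping the cold room.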